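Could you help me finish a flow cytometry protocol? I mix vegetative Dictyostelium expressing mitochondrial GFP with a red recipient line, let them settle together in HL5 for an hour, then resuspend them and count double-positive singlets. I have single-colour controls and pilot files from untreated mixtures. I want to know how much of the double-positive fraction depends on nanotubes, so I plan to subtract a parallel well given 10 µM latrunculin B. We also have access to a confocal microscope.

Your background well combines latrunculin B with Dictyostelium, in which that dose increases nanotubes roughly 25-fold, possibly with microtubule support. These tubes can contain mitochondria. The cytometer will never show them, and subtracting that well could make transfer look too small or even negative. Use 50 µM cytochalasin D for the background.

1. Set up four co-cultures: vehicle, 50 µM cytochalasin D, 10 µM latrunculin B, and both drugs. Duplicate each in a glass-bottom dish at the same density.
2. Equalize DMSO. With stocks of 20 mM cytochalasin D and 10 mM latrunculin B, bring everything to 0.35%.
3. Pretreat the lines separately for 20 minutes at 22 °C, then mix them for 40 minutes with the drugs still present.
4. Image the dishes live, since fixation damages tubes. Take stacks at 0.2–0.5 µm spacing in brightfield or with freshly added membrane stain. Cover at least ten fields per condition in three independent experiments.
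5. Count thin cell-to-cell connections lying at least partly above the glass. Calculate tubes and connected cells per 100 cells. Aim for 1,000 cells per condition, where zero tubes means an approximate 95% upper bound of 0.3 per 100, assuming independence.
6. Look for abundant tubes with latrunculin alone and essentially none in either cytochalasin dish. If tubes persist there, adjust dose or timing before continuing.
7. Run the matching wells through identical singlet gates. Subtract the double-positive percentage under cytochalasin D from that under vehicle.

Report the result as cytochalasin-sensitive transfer, because the drug can also reduce movement and engulfment of donor material. The evidence for tube suppression is limited, and a resulting drop in transfer has not been established. Use your confocal to watch mitochondria cross tubes before assigning the signal to that route.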